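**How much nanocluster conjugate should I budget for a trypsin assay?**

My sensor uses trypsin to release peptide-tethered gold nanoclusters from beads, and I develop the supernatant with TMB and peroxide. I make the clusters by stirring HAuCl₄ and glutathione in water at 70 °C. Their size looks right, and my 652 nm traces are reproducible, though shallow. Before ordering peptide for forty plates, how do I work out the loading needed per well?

**Best answer**

Each trace arises from the number of clusters released multiplied by how fast each one oxidizes TMB. That second factor depends heavily on the pH during growth. Your mixture will be around pH 2, whereas clusters started at pH 10 are roughly thirtyfold more active at much the same size. Budgeting from your current traces would mean buying peptide to compensate for a weak catalyst, so remake it first.

1. To 14.72 mL water, add 2.00 mL fresh 20 mM HAuCl₄, followed promptly by 3.00 mL of 20 mM reduced glutathione.
2. **Add 280 µL of 1 M NaOH and make sure the pH is about 10 before warming.** Run a small parallel reaction without base.
3. Hold at 70 °C and 500 rpm for 24 hours. Borohydride and ethanol both cost activity, so skip them.
4. Bring the crude product to about 0.5 mM in your cysteine-terminated substrate peptide and give it another 12 hours at 70 °C. An aliquot will do for a pilot.
5. Wash into PBS with three 15-minute spins at 5,000 × g in 10 kDa units, then filter at 0.22 µm. Cores should be about 1.7 nm.
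6. Test both preparations at identical gold levels with TMB and 1 M peroxide. Stay near pH 3, since neutral wells develop poorly. Take the early linear slope at 652 nm, subtract the no-cluster slope, and dilute anything that levels off quickly. Disregard luminescence.

Do run that control, because the evidence is slim and pH 10 may not be ideal. If you see little difference, verify the synthesis pH and try a range of base additions.

Now titrate bead loading with and without your lowest target trypsin concentration, and choose the smallest loading that reliably separates them. Multiply by your well count and allow for coupling losses. Don't simply divide your order by thirty, as a finished sensor may gain only severalfold in signal.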